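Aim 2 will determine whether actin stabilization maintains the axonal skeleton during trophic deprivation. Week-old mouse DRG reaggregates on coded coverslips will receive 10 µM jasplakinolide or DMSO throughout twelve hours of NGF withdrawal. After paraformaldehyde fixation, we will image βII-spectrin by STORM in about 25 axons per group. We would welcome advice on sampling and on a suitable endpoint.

Review. As drafted, a single molecule must tell you both where the specimen is and how it has fared. If treatment displaces that molecule, the affected material becomes unrecognisable. Some blood analysers undercount neutrophils for this reason: isolating the cells makes them shed the enzyme used to classify them.

Your operator would likewise pass over unstained lengths of axon, and the drug would appear more protective than it is. Coding the coverslips will not prevent this.

You need two endpoints. Withdrawal disorders spectrin while leaving its coverage intact, but 10 µM jasplakinolide preserves order in most regions and leaves others without spectrin. Why it does so is unknown.

Please add drug and DMSO groups with NGF, and select axons using only a βIII-tubulin co-stain. Use unbundled axons thinner than 700 nm, from about 3 mm out to 40 µm before the tip. Limited data suggest that proximal axons are poorly periodic even when healthy. Report STORM autocorrelation amplitude, stating how empty segments were handled. Separately, report spectrin-positive length over total tubulin centerline length from widefield images, confirming that tubulin is continuous and in focus across every gap.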